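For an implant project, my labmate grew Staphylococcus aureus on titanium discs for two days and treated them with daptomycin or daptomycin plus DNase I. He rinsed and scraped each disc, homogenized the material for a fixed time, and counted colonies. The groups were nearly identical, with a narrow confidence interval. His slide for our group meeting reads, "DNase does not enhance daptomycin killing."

That headline mistakes equal colony numbers for equal numbers of survivors. DNase can separate aggregates that homogenization leaves whole, so fewer living cells may produce just as many colonies. The narrow interval bounds only the CFU difference, and further replicates would carry the same bias.

He should repeat the work with untreated and DNase-only discs, keeping the treatment fluids and rinses for counting. Using mean log10 counts, he can take the change caused by DNase with daptomycin and subtract the change it causes without the drug. A confidence interval below zero supports enhancement, provided that dispersal inflates both comparisons similarly.

Because that assumption is untested, he most needs to look at what he plates. Where aggregation differs, he should wash away the drug and lightly sonicate half of each sample from all four groups. Counts should reach a plateau, a dispersed control should stay fully viable, and microscopy should show matching particle sizes. A tie under those conditions would mean no detectable enhancement.

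Meanwhile, the slide should read, "Recoverable CFU did not differ, and disaggregation could have masked killing."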